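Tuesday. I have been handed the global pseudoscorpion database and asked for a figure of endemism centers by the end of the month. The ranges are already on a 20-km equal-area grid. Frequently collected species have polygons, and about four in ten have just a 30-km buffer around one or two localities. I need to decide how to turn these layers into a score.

Four in ten are only buffers, so their areas mostly reflect scant collecting. With 1/area, I would be mapping field trips. Flooring areas near buffer size would barely help, because the real ranges could be tens of times larger. I'll sum 1/(area + c), beginning at 60,000 km², around twenty buffers. That figure is only a rule of thumb, so I'll also draw 0, 5,000, 15,000, 30,000 and 120,000. I want the smallest c that largely clears the lone dots while leaving small, well-documented centers standing. Poor dispersers like these may need less.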